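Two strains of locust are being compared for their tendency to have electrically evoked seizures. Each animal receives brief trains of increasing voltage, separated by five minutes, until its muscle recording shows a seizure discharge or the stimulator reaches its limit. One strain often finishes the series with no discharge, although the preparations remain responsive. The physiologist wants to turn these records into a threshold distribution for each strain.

Suppose each animal has a fixed threshold T. Any series ending at M then makes a fraction P(T ≤ M) seize, wherever it starts. If weak trains instead protect the animal despite the rests, starting low reduces that fraction, perhaps unequally between strains, and failure no longer implies T > M. Sparse evidence suggests this happens in flies, so locusts need checking.

The test follows directly. Randomly divide new animals of each strain between the original series and one starting above typical responder thresholds, both ending at M. Fit censored thresholds only if the seizing fractions agree across schedules.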